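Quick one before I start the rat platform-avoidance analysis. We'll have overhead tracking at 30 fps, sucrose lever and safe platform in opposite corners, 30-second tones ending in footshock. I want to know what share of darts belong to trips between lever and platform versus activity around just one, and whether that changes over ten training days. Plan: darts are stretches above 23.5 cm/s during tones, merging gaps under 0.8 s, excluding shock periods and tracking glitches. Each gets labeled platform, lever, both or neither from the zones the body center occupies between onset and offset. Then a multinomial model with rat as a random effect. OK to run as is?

The speed threshold is there to find darts, but it also decides where each one starts and stops, and you're reusing those boundaries to assign zones. A rat leaving the lever starts from rest, accelerates, then brakes before stepping onto the platform. The stretch above 23.5 cm/s is only the middle of that trip. Its body center may already be outside the lever zone at onset and still short of the platform at offset, so a complete trip could be labeled lever, platform or even neither. With zones in opposite corners, I'd expect that to undercount "both" unless they are very generous.

Would that just be a constant offset? Probably not. As rats learn, they may launch harder, brake earlier or wait nearer the platform edge, changing the labels even when the routes stay the same. That could mimic or hide your training effect.

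Merging gaps could push the other way by joining separate movements, but 0.8 s leaves little time for a real lever or platform stay, and it can't restore the slow ends of a run. At 30 fps, a rat at threshold moves under a centimeter per frame, so sampling is adequate. Your exclusions cover the main shock and tracking artifacts, and the multinomial model with a rat effect suits the question, provided the labels mean what you intend.

So I wouldn't run it quite as is. I'm fairly confident some trips will be clipped, though how many depends on your zone sizes. Keep the threshold for detection, but label each dart by the origin and destination of the surrounding movement, extending backward and forward until speed falls to near rest, with a cap of a second or two and shock periods still excluded. Before fitting, check those labels against video for a few dozen darts from early and late days.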